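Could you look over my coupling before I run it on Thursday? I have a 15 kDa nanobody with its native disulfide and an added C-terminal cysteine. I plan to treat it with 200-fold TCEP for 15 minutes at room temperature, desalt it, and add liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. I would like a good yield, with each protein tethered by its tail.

Shorten the reduction to 5 minutes, or do the 15 minutes on ice, and use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Your planned treatment can apparently open the buried disulfide too, letting a dense maleimide surface capture three thiols. The gentler settings favor one anchor while keeping coupling efficient. Run both versions on SDS-PAGE beside free nanobody before dialysis. One lipid should give about 18 kDa, and three about 24 kDa. These settings rest on gels of one nanobody, so check that yours gives mostly the lighter conjugate with little free protein.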